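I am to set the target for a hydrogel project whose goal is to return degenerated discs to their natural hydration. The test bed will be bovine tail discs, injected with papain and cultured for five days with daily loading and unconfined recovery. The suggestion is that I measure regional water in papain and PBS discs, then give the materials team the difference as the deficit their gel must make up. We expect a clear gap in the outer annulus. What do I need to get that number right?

The number depends mostly on what I count as natural hydration. PBS discs will have been in culture for five days too, and their outer annulus can become wetter than fresh tissue while papain-treated annulus stays roughly level with it. If I hand over that gap, the team could spend months correcting a deficit that does not exist relative to a fresh disc.

Other labs' results are mixed, so I should find out what our rig does. I will start with fresh and PBS-cultured outer annulus from about five animals, and work out the main sample size from those data.

For the main run, I will randomize discs within every tail to day 0, PBS or papain. All get the same wash. The day 0 discs are dissected at the outset, with no needle and no load, and the others come out after their final overnight recovery so that the loading cycle cannot skew the comparison.

From each disc I need about 50 mg apiece of outer annulus, inner annulus and nucleus, in separate tubes. I will weigh them immediately, freeze-dry them to a steady mass and compute 100 × (wet − dry)/wet. Then I will compare the three groups within each region, with animal in the model and intervals corrected for multiple comparisons. We must agree beforehand on how close counts as matching, and the whole interval has to fit within that margin.

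I expect little movement in the inner annulus or nucleus, so water will not tell me whether the papain worked. The nucleus can shed about half its glycosaminoglycan and remain almost as wet, which means assaying glycosaminoglycan in both tissue and medium. Nor will I describe annulus that matches day 0 as undamaged.

The team will get both comparisons for every region, and I will set a rehydration target only where papain discs fall below day 0.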